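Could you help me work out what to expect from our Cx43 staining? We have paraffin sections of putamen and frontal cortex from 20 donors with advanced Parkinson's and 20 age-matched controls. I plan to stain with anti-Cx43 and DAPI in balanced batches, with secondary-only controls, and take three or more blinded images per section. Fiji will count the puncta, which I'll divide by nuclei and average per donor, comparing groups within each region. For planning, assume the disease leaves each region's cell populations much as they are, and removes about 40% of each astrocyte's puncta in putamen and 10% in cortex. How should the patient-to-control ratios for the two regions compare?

Let's start with the astrocytes, which keep 60% of their puncta in putamen and 90% in cortex. Fixation, sectioning and antigen retrieval leave some puncta undetected, but with comparable processing we lose a similar fraction in both groups, and that cancels within each region.

At imaging, we could gain false puncta from lipofuscin in these older brains. If background made up a fifth of control counts, our putamen ratio would rise from 0.60 to 0.68. The secondary-only sections let us recognise and exclude that signal, and an equal background would soften the putamen deficit without erasing it.

Next we divide by all nuclei, so extra microglia or a smaller astrocyte share could imitate Cx43 loss. To mimic the putamen effect, that share would have to fall by 40%, but our planning assumption keeps the populations essentially unchanged. Putamen and cortex do have different cell mixtures, but each cancels against its own controls.

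We should therefore expect patient-to-control ratios of about 0.6 in putamen and 0.9 in frontal cortex. The putamen ratio should be about two-thirds of the cortical one, with the small cortical reduction harder to distinguish from donor variation.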